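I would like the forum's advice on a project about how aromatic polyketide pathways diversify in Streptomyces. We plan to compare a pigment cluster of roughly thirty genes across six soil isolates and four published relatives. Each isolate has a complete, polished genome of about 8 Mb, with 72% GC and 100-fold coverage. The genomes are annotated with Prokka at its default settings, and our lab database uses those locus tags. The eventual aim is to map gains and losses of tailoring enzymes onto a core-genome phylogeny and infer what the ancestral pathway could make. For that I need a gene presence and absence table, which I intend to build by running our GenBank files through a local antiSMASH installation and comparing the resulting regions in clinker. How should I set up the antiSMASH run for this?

The main choice is whether antiSMASH should use the existing gene calls, and the test is whether anything in that route could turn a gene that is present into an apparent loss.

Broken assemblies and sequencing frameshifts are unlikely in complete, polished genomes at 100-fold coverage. High GC can make start sites less certain, but Prokka uses Prodigal, which handles such genomes well and is also the usual antiSMASH gene finder. Calling genes afresh would therefore mostly reproduce them while breaking the link to the lab's locus tags. Prokka's many hypothetical protein labels are harmless, because both antiSMASH detection and clinker work from protein sequences.

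Prokka does not keep every Prodigal prediction, however. By default, it discards coding sequences that overlap predicted RNA genes, so a spurious tRNA call inside a real enzyme gene can remove that gene from the annotation. GC-rich DNA can produce such calls. Given an annotated record, antiSMASH will not fill the gap, even with Prodigal selected, because gene finding runs only on records without genes. Clinker would then show a clean absence. This may affect none of these clusters, but one false loss could alter the ancestral reconstruction, and the published relatives may have been annotated under different rules.

Region boundaries pose a similar risk. They extend a set distance from the core genes, so an outlying or relocated tailoring gene can be excluded while unrelated neighbours are included. Both problems can be caught by searching the DNA itself, without replacing the annotation.

The recommended setup is therefore to supply the GenBank files with --taxon bacteria, --genefinding-tool none and the default relaxed strictness, using one antiSMASH version for all ten genomes, and pass the regions to clinker. The one essential precaution is to confirm every apparent absence with tblastn against the whole genome, restoring any intact, unannotated orthologue before scoring. Recovery of the cluster is very likely, and most or all of the table should survive that check unchanged.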